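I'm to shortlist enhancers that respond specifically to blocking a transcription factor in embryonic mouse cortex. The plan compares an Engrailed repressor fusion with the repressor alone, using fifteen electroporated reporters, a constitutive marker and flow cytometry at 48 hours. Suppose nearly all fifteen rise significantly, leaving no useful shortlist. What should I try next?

I'd be asking each readout only whether it moved, after a perturbation that could move them all. A shared shift is reproducible, so more animals or stricter p-values won't separate it from a selective one. In chick retina, a Onecut1 fusion of this type can lift unrelated enhancers roughly 2- to 4-fold, perhaps by promoting differentiation generally. I can only suspect the same in cortex, but it would leave any real responders buried among bystanders.

My next run should measure that shift. I'll add enhancers from unrelated cortical cell types outside this factor's control, in the same backbone and with countable signal. An enhancerless plasmid could be too quiet to reveal anything. Each gets both effectors, with about four replicates in two independent experiments. I'll shortlist only candidates whose significant rises clearly outstrip the references' fold changes both times, and report comparable rises as indistinguishable from background.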